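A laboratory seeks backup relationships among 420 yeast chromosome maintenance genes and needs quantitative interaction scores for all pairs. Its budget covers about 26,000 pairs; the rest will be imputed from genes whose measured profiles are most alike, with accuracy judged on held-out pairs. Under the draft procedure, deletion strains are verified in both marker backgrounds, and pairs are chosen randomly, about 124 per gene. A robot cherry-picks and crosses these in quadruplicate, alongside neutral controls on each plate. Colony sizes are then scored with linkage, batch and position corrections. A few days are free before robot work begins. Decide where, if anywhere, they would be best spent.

An interaction begins as a growth difference in a double mutant. Verification in both marker backgrounds guards against assigning it to the wrong genes, quadruplicates and neutral controls separate it from noise, and the corrections address linkage and plate artefacts. The measured scores therefore have no obvious need of extra work.

Most scores, however, never come from a colony. The 420 genes form 87,990 pairs, of which about 30% will be measured. Every other value must be borrowed from similar genes, and similarity can be calculated only over partners tested with both. Although each gene has 124 partners, two genes share only about 37 under random selection.

Strong interactions are sparse. If a few percent of pairs interact strongly, those 37 shared partners contain only one or two informative values. True relatives can then look unrelated, while some of the 419 candidates will match by chance. Even a correctly identified relative has just a 30% chance of having been crossed with the required partner, so a gene with three close relatives has no suitable donor about a third of the time. The risk is that backup relationships get averaged towards zero. Held-out pairs could expose this, but only after the budget is spent, and overall error could look respectable because most pairs are neutral.

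The allocation can still be changed. Crossing 40 genes from diverse pathways against the whole set would cost about 16,000 pairs and give every profile a common, deliberately informative basis, leaving 10,000 pairs for testing between the resulting clusters. Its advantage depends on how modular the network is, and laboratories have had mixed results with common panels, so it merits a comparison before adoption.

The free days should go to simulating pair selection and imputation. Apply both designs to synthetic matrices spanning plausible sparsity, module sizes and noise, and score recovery of strong unmeasured interactions. Keep random selection if it recovers them adequately, and otherwise adopt the common panel. If neither succeeds, measure all pairs among about 228 priority genes, which the same budget covers.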